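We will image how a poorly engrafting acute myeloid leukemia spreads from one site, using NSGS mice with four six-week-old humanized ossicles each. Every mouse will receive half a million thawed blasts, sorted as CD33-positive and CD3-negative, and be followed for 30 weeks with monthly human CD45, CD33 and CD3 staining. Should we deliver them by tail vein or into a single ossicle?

Placing a slow graft straight into a niche gave me pause, because unwanted passengers may escape clearance there. With unsorted leukemia treated only with the antibody OKT3, that is a possible reason why T cells sometimes expand after local injection and cause graft-versus-host disease. Laboratories differ on this, and your scheduled CD3 stain will check it.

However, the problem needs T cells in the syringe, and your sort removes them. Intravenous delivery, the choice when OKT3 is the only control, could seed all four ossicles and erase your known starting point. Inject the single ossicle, with the cells prepared as proposed.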